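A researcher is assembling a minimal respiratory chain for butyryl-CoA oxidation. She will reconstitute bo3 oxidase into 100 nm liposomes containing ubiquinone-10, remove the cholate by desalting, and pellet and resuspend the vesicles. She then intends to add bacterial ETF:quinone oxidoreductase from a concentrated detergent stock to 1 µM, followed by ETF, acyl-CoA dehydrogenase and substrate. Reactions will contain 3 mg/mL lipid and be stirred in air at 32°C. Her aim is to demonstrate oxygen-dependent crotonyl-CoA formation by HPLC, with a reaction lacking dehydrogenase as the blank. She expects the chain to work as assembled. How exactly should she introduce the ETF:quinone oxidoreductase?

ETF:quinone oxidoreductase of the usual type binds one face of the membrane through a hydrophobic surface, so it should associate with preformed liposomes and reach their ubiquinone. Adding it from outside also leaves it accessible to ETF, giving little reason to reconstitute it together with the oxidase.

The accompanying detergent could disturb the vesicles, but 3 mg/mL lipid is about 4 mM. A hundredfold dilution of a stock containing, for example, 1 mM dodecyl maltoside contributes one detergent molecule per 400 lipids, far below solubilisation. Modest proton leakage would be harmless because the readout needs no gradient. Oxygen consumption is also unlikely to prevent product formation in a small reaction stirred in air.

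The remaining issue is what the soluble enzymes do once substrate reduces them. Their flavins can pass electrons directly to oxygen, and short-chain acyl-CoA dehydrogenases, particularly some bacterial ones, have appreciable oxidase activity. Crotonyl-CoA could thus accumulate in an oxygen-dependent way without any electrons reaching bo3. A blank lacking dehydrogenase removes both routes, so it would look equally clean whether or not the oxidoreductase had joined the membrane. The size of this bypass is uncertain, but a long incubation could make even a slow leak look convincing.

She should add the oxidoreductase directly and slowly to the stirred, resuspended proteoliposomes, ideally at about 1% of the final volume, and allow roughly ten minutes for binding before adding ETF, dehydrogenase and finally substrate. This will probably give a working chain without further detergent removal. The one precaution is a parallel reaction receiving the same detergent buffer without oxidoreductase, compared at early time points, because only product above that level can be credited to the chain.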